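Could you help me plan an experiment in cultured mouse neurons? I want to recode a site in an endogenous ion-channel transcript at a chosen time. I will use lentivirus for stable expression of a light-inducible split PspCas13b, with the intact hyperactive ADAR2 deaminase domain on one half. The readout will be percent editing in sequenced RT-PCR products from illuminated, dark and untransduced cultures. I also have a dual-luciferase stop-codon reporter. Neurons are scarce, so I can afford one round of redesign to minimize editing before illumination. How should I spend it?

Save that round until you have tested the deaminase-bearing half without a guide. Changing guides is the obvious move, but the deaminase is active in darkness. Transiently overexpressed ADAR2 E488Q/T490A restores some reporter signal with no guide or Cas13. That is known from one reporter, and whether it extends to stable expression or endogenous transcripts is open, so test your own site in your neurons.

1. Prepare untransduced cultures, cultures with only the deaminase-bearing half and no guide, and cultures with the complete editor in darkness and light. Untransduced cultures show any native editing.

2. Run both the half and the complete editor with targeting and non-targeting guides. Check that deaminase expression is comparable, since unequal amounts would confound the comparison.

3. Sequence RT-PCR products from every condition. If you also use the reporter, include it alone and normalize to its second luciferase, but base the decision on the channel transcript.

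4. Judge induction against the complete editor in darkness. An untransduced baseline would hide the leak.

5. See how much of the added dark editing the unguided half reproduces. If it is most, compare deaminase variants in light and darkness. Expect quieter ones to give less induced editing, and don't count on a better ratio. Lower expression is worth trying, but its benefit isn't established.

6. If the leak needs the targeting guide, look at the half with that guide. Persistence points to the guide, although shortening the spacer is not a proven remedy and can cost editing. Loss points to reassembly, so compare split sites. N351/C350 gives less background than N761/C762.

If the dark editing is tolerable for your channel experiment, keep the present editor. Otherwise, spend your round on the component these controls implicate, and keep the change only if light still produces enough editing.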